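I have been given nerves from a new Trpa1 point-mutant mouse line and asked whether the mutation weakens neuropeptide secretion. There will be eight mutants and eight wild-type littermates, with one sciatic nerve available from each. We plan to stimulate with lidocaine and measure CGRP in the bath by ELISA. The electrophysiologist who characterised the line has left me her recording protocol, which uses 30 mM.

Her concentration suits a patch pipette, but I need secretion that depends on the channel, so I will use 10 mM. There, losing either TRPA1 or TRPV1 removes over 90% of release. At 30 mM, wild-type output actually falls, while a channel-independent route appears, fed partly by internal calcium stores. Even a dead channel could look normal. Splitting my few nerves between concentrations would only weaken the useful comparison.

I will dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid (SIF) containing 1.5 mM calcium, and check for pH 7.4. After a 30-minute wash at 32°C, each nerve gets five minutes each in SIF, SIF, lidocaine and SIF at that temperature. Responses can desensitise, so I get one stimulation per nerve. My readout is CGRP in fraction three minus fraction two, compared by Mann–Whitney test.

A severe defect should nearly eliminate release, and a partial one should reduce it less. I should not call 10 mM optimal, since the evidence covers only two concentrations.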